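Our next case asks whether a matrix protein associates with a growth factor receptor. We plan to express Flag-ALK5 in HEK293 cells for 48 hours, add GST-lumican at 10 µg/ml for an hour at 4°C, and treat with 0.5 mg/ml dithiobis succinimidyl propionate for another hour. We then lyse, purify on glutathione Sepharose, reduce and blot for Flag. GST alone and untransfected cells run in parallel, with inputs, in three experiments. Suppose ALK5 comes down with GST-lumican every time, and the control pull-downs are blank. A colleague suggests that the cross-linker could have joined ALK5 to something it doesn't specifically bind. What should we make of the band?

We first ask what an accidental link would require. The reagent joins amines across only about 1.2 nm, so the proteins must be almost touching. Our bait is dilute, at roughly 0.15 µM, and a fleeting collision is unlikely to be trapped before the reactive ester hydrolyses or meets another amine. Treating intact cells in the cold also limits endocytosis and the membrane movement that would bring fresh neighbours together.

If the reagent were nevertheless attaching ALK5 to any protein in the medium, GST alone, which has plenty of exposed lysines, should recover it too. That lane is blank in all three experiments, which also excludes ALK5 simply sticking to the beads. The untransfected lane ties the band to the Flag construct, and the inputs let us confirm that receptor was available in the GST control. Indiscriminate cross-linking therefore explains the pattern poorly.

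We take the band as good evidence that lumican associates with ALK5 on these cells, whether by direct contact or within a shared complex.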